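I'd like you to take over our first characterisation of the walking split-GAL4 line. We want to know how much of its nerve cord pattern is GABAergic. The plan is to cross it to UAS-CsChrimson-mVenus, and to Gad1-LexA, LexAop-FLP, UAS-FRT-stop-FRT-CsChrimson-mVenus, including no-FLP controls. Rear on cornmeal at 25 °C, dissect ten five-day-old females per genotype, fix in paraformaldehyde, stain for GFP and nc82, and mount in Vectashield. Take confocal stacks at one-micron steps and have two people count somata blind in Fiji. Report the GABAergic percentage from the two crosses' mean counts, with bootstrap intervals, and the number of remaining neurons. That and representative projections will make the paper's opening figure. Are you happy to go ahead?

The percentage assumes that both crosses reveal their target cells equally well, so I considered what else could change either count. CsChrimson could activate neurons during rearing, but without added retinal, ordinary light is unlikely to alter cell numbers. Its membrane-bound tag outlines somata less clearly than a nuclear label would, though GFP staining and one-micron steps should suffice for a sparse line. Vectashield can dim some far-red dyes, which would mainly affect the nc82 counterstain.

The arithmetic is harder to accept. Dividing and subtracting make sense only if every neuron counted in the second cross belongs to the set counted in the first. What establishes that? The crosses share a split-GAL4, but a visible pattern depends on the reporter as well as the driver, and these are different reporter transgenes in different genotypes. A neuron with weak driver activity could be undetectable with the plain reporter yet visible with the flipped one. The intersection could therefore include cells outside your counted parent pattern.

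Those cells would raise the apparent GABAergic percentage and shrink the remainder, even if every one really made GABA. Failed excision would push the other way, so a plausible ratio could conceal both errors. The no-FLP controls test only whether the intact cassette is silent, while blind counting and bootstrapping cannot show that one set lies inside another. I cannot tell how large the mismatch is in this line, but scoring both labels in the same specimen removes the assumption.

I am happy to take it on with that change. I would run Gad1 fluorescent in situ hybridisation on ten five-day-old female cords from the direct cross and take the percentage and remainder from their mVenus-positive somata. The intersection's counts and projections would appear separately, without being described as a subset.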